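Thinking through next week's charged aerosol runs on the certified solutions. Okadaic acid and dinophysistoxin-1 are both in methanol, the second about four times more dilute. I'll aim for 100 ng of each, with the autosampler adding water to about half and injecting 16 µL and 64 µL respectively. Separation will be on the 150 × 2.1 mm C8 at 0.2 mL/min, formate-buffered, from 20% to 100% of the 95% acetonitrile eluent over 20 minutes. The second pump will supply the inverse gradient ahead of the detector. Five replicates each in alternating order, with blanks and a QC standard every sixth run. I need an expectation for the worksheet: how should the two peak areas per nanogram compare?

The areas per nanogram should be essentially equal, giving a dinophysistoxin-1/okadaic acid ratio of about 1.0, within roughly 5%.

Both toxins are nonvolatile and differ by one methyl group, so they should form and charge particles alike. Dinophysistoxin-1 elutes later, in more acetonitrile, but a correctly timed inverse gradient keeps the composition at the detector constant. Loading 100 ng of each puts them at the same point on the nonlinear response curve.

The unequal injection volumes deserve a thought, because 64 µL is roughly a fifth of the column's liquid volume. Distortion or breakthrough would require the injection solvent to carry the toxin along the column. At about 50% methanol, however, these lipophilic compounds are still well retained on C8, and the larger injection contains the more strongly retained one. Both should focus near the inlet and elute with similar widths.

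I'll calculate the injected masses from the certificates and actual dilutions, compare the five-replicate means, and enter 1.0 as the expected ratio.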